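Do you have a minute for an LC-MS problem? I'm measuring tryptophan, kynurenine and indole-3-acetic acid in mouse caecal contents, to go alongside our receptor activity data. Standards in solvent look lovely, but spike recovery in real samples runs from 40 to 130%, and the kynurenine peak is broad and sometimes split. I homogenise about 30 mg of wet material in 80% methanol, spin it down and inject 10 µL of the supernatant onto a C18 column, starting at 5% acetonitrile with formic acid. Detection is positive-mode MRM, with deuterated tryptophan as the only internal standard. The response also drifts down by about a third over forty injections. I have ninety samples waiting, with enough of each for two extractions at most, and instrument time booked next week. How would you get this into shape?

My best bet is two problems: strong injection solvent is distorting early-eluting kynurenine, and matrix effects that one internal standard cannot correct are driving the variable recovery. Source or column fouling probably explains the drift.

Order labelled kynurenine and indole-3-acetic acid today, preferably carbon-13 versions, and add all three internal standards before homogenising. Use a fixed ratio, such as 300 µL of cold 80% methanol per 30 mg. Dilute the supernatant fivefold with 0.1% aqueous formic acid, spin again and inject 2 to 5 µL. If kynurenine becomes too faint, dry and reconstitute in starting mobile phase instead.

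Start at 2% acetonitrile if the column tolerates it, divert the salt front to waste, and finish each run with a 95% wash and full re-equilibration. Clean the source and fit a fresh guard column.

Test this on spare pooled material first. A sharp kynurenine peak after dilution confirms the solvent effect. Comparing spikes added before extraction, after extraction and to solvent separates losses from suppression. Spike near endogenous levels or above, and subtract the unspiked value. If suppression persists, add polymeric solid-phase extraction, checking kynurenine retention.

Once corrected recovery is within 80 to 120%, extract each sample once, randomise the order and inject a pooled QC every ten samples. Freeze spare extract at minus 80 °C, protected from light, so reruns won't cost your second extraction.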